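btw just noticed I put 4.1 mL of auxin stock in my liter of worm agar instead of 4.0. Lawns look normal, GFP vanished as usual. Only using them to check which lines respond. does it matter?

No, the plates are fine to use. You added 2.5% more than planned, so a nominal 1 mM would be 1.025 mM, which won't change which lines respond. The extra solvent is negligible too. Jot down the actual volume and carry on screening.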